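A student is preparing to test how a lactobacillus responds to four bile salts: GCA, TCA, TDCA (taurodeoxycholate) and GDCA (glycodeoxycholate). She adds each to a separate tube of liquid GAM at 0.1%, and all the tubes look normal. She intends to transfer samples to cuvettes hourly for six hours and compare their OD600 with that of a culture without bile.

1. What could a quick interpretation get wrong? It could mistake failed sampling for a growth effect. GAM with 0.1% GDCA may progressively solidify, making its readings invalid.

2. Which tubes should she remake? She should remake only the GDCA tube, at 0.05%, which allows six hours of sampling. TDCA, though also built on deoxycholate, works at 0.1%, as do GCA and TCA.

3. How can she be sure? The evidence is sparse, so she should first tilt and pipette trial tubes hourly for six hours, with and without bacteria.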